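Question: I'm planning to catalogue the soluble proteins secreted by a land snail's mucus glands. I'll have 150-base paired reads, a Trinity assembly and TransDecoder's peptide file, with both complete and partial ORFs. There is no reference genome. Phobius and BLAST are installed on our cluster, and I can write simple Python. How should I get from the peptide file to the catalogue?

Best answer: Start with what your input really is: sequences whose first positions have been inferred. Any tool that interprets a pattern by its distance from the beginning inherits the errors in that inference. Add something to the front, and the same pattern can be read as something else.

For you, the pattern is a signal peptide's hydrophobic core. TransDecoder sometimes picks too early a start, or translates from the transcript's edge when no in-frame stop intervenes. Phobius may then report the displaced core as a transmembrane helix, so a simple filter would throw out real mucus proteins as membrane proteins.

You therefore need to correct the starts before discarding anything. Run Phobius on every ORF, including the 5′-partials. Have your script collect proteins with no signal peptide but a helix beginning in roughly the first 70 residues (that window is an untested first guess). Search upstream from the helix for the closest methionine, delete everything before it, and log the change. If there is no methionine, mark the protein unresolved.

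Now rerun Phobius, accepting a new start only where a signal peptide appears. A trimmed membrane anchor can fool it, so use BLAST to see whether homologs begin near that start. Flag the rescues, merge them with your first-pass positives, and only then remove proteins that still have helices.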